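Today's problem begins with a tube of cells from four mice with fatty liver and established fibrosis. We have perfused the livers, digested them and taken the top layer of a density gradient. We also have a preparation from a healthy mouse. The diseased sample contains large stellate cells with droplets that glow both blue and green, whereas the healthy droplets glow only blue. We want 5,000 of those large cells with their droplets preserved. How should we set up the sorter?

Among green-fluorescent hypertrophied stellate cells, those with the highest side scatter mostly come out opaque, with no discrete droplets. You might expect more scatter to mean better droplets, but you would collect cells that glow throughout their cytoplasm and still pass a fluorescence purity check. Your gate therefore needs a ceiling.

Start with a 100 µm nozzle at about 25 psi. Exclude debris on logarithmic forward and side scatter, then remove doublets. If you cannot find the cells, stain an aliquot with SYTO16 to locate them.

Now switch side scatter to linear, because a logarithmic axis squeezes together the bands you need to separate. Read it from the 561 nm laser if you can, to avoid any contribution from droplet fluorescence excited at 488 nm. Plot it against logarithmic green fluorescence, excited at 488 nm and collected at about 513/26. Put the green floor above both the healthy cells and the dim population.

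Next comes the decisive step. Split the bright cloud into medium and high scatter bands and test-sort each. Using phase contrast and green fluorescence, score 100–200 cells per band as intact, opaque or non-fluorescent. Intact means that fluorescence is confined to distinct droplets. Place the ceiling where opaque cells begin to dominate, and collect the medium band. Try lowering the ceiling if too many remain.

Expect only about half to be intact. Sort at least N/(f × r) events, where N is the number needed, f is intact cells divided by all cells scored, and r is measured recovery. If f were 0.5 and r were 0.8, our 5,000 cells would require 12,500 events.

Recheck the collected cells and use them today, since opaque cells become more common in culture. This approach comes from one diet model and one sorter, and preparations vary widely, so find the boundary yourself instead of copying channel values.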